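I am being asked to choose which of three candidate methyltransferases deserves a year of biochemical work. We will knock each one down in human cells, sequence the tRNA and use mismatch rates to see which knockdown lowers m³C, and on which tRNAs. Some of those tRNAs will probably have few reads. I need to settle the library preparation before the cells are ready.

The obvious choice, error-prone HIV-1 reverse transcriptase, risks leaving me too few informative reads to see a partial loss. On synthetic m³C RNA it stops more than ProtoScript II without mutating more, and ProtoScript II reveals nearly every established human tRNA site. I'll therefore use ProtoScript II throughout (supplied buffer, 1 mM dNTPs, 10 mM DTT, RNase inhibitor, one hour at 42 °C). I'll define sites in control cells by mismatches that drop after AlkB demethylation, then pursue the candidate whose knockdown reproducibly lowers those rates.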